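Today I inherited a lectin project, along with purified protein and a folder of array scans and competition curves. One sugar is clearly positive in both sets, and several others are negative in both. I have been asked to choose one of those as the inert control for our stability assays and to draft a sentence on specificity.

These scans came from sugars anchored by the anomeric carbon, and these curves came from pushing a reporter off its own sites. What could slip past both? A second site that swallows the anomeric hydroxyl could. So the agreement reassures me less than it did, since a double negative might bind as well as the main ligand. I cannot say how likely that is, so I need to measure it.

I will book the titration calorimeter for the known ligand and several candidates. I will begin with 50 µM protein and twenty 2 µL shots of 20–50 mM sugar in matched buffer, subtracting blanks and aiming to end severalfold above Kd. Shallow curves will need fits at several fixed stoichiometries, and flat ones will need another temperature.

If anything binds much better than it competes, I will retitrate with the known ligand saturating both solutions and see whether binding survives.

My choice then rests on occupancy, [sugar]/(Kd + [sugar]). Staying below a tenth requires a Kd over nine times our top concentration. The specificity sentence can wait for those numbers.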